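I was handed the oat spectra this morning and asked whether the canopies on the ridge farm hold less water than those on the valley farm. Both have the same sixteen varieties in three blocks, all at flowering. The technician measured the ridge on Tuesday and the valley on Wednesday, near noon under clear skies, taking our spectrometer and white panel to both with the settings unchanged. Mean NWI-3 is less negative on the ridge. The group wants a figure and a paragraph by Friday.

A hasty write-up could wrongly dismiss this gap as a possible instrument offset, simply because it comes from two sites. That worry belongs to datasets collected with different spectrometers, or before and after a change of mirrors or grating. In those cases the 970 nm index can shift despite white referencing, and I would need simultaneous readings of shared canopies to bring everything onto one scale.

Here, one spectrometer went to both farms on consecutive days with the same panel and settings. There is no second configuration, so I have nothing to cross-calibrate.

I'll do the ordinary analysis. After screening for bad scans, I'll calculate (R970 − R880)/(R970 + R880) and average within each plot. Then I'll fit farm, variety and their interaction, with random blocks nested within farm. The figure will show variety means at both locations, and the paragraph will give the farm difference with its confidence interval. If that interval excludes zero, I'll report that the ridge's less negative values indicate less canopy water that week.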